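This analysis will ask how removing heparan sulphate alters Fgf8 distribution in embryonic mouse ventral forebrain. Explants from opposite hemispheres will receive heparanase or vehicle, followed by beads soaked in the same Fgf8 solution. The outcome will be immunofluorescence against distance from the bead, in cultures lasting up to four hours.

Separate explants will be fixed at one, two and four hours, with groups processed in parallel, stained together and imaged at one unsaturated exposure. Before masking, we will record background-subtracted intensity in a thin band at each bead's outer edge. This is necessary because heparanase pretreatment roughly halves bead signal by four hours, whereas control beads stay steady. Wherever the groups' beads differ beyond between-explant scatter, we will report depletion and declare source and tissue effects inseparable. Only times with matching beads will support conclusions about tissue.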